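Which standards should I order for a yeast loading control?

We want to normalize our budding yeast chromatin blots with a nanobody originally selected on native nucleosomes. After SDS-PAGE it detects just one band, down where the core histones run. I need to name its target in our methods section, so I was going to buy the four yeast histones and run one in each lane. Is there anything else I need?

Best answer: A band forms wherever the membrane presents a binding surface, and overlapping histones can apparently rebuild a shared surface as SDS washes away. Your single band could thus be H2A–H2B, with neither protein reactive alone. Beside your individual lanes, load equimolar H2A plus H2B and H3 plus H4, keeping per-histone amounts and your original blotting conditions unchanged. Nobody knows how common this is. If only a pair reacts, check that overlaying soluble partner restores signal to the separately blotted histone, and that ELISA detects the complex but neither subunit.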